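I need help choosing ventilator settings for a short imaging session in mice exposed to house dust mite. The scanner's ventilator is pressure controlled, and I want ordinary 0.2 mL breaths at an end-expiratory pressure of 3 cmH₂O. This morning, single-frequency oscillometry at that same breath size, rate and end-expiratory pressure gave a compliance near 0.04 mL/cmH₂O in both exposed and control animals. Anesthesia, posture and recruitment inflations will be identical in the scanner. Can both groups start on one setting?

They can, because you measured compliance under the conditions in which you will use it.

Similar oscillometry values mislead when they are taken to describe the lung over its entire volume range. After mite exposure, compliance measured by inflating from an airless state can be down by a third while the tidal value hardly moves. You are making no such extrapolation. Your breath size, rate, starting pressure and recruitment history all match, so the oscillometric value is the one that predicts delivered volume.

First, calculate the driving pressure as tidal volume divided by compliance. Here, 0.2 mL divided by 0.04 mL/cmH₂O is 5 cmH₂O.

Next, add the end-expiratory pressure, which gives a target plateau of 8 cmH₂O for both groups. Allow enough inspiratory time for flow to approach zero, since some pressure is spent on resistance while air is moving.

Finally, confirm the delivered volume and oxygen saturation in each mouse, and adjust as you normally would. There is no reason to add a terminal degassing procedure to choose these settings.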